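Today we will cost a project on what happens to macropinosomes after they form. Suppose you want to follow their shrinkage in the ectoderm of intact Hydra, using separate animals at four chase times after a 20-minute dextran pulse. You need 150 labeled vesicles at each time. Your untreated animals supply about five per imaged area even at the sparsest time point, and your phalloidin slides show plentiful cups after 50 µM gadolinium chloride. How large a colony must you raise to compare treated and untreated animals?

The colony size rests on how many vesicles a treated animal supplies, and you should assume that it supplies the control number.

It is tempting to divide the treated group by the fold increase in cups. However, the number of cups on a slide equals their initiation rate times their lifetime. Vesicle production equals the initiation rate times the fraction that close. A stalled cup adds to your slide count and gives you nothing to chase. In intact Hydra, this dose markedly enriches cups without detectably increasing filled macropinosomes after a 20-minute pulse. If you assumed a fivefold gain, each point on your curve would have about 30 vesicles instead of 150.

First, choose the readout for the stage you need, which here is dextran retained after washing.

Second, take the baseline from intact animals and the same imaged area. Amputated body columns threaded on a filament carry roughly ten times as many cups per cell, so they cannot stand in.

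Third, divide 150 by five. That gives 30 animals per time, 120 per condition and 240 altogether.

Fourth, if you hope to use fewer, run a pilot. Pulse both groups in parallel with 5 µg/ml pHrodo dextran for 20 minutes, wash, relax in 2% urethane and image at once, because urethane is cytotoxic. Use at least three independent preparations of about ten animals per condition, and analyze animals as nested within preparations. Cut numbers only if filled vesicles increase. The existing evidence is narrow and leaves room for a modest change.

Fifth, check the yield in your first treated batch. If cups and cargo disagree, film actin and dextran together, taking several frames within a cup's roughly two-minute life, and score the fraction that leave a filled vesicle. Try a pH-insensitive dextran too, since poor acidification could hide vesicles from pHrodo. Nobody has yet settled which explanation applies to gadolinium.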